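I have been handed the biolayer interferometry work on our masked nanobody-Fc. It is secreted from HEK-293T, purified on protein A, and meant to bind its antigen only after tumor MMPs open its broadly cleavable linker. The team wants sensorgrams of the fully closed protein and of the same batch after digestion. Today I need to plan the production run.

Most people would just add marimastat, but I should expect residual binding that way. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can open such linkers almost completely before purification. Reports vary, and the evidence concerns membrane-bound protein, so I'll first compare a length-matched 3C version. If only the MMP version binds undigested, I'll produce it in cells with all five genes knocked out. At equal protein concentrations, (undigested − mock)/(unmasked − mock) should then match the 3C value, and digestion should restore binding.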